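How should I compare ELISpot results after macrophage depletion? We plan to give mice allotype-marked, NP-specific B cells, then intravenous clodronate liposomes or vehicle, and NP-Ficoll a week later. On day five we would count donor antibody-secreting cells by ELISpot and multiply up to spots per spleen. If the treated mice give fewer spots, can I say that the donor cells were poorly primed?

Not from that alone, because spots per spleen can't distinguish a selective defect from a general shortage of B cells. In CD4-depleted mice, clodronate given eight days before irradiated sporozoites leaves far fewer splenic B cells four days after immunization. Donor plasmablasts fall further than that pool, while germinal centre and memory cells don't detectably do so. Results differ between labs and may differ with NP-Ficoll, so start by checking your own totals.

Before plating, stain an aliquot of each spleen and count lymphocytes and B cells with beads, ideally using empty-liposome mice as controls. Report those totals separately. If they match, your planned comparison stands.

If they are lower, calculate 100 × donor spots per spleen ÷ B cells in that spleen. Also add 3–4 unimmunized recipients per treatment and measure donor cells by flow cytometry. Proportional donor loss is unproven, and similar donor frequencies among B cells in these mice would support the adjustment.

Report a selective deficit in secreting cells if the spots fall further than the B cell total.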